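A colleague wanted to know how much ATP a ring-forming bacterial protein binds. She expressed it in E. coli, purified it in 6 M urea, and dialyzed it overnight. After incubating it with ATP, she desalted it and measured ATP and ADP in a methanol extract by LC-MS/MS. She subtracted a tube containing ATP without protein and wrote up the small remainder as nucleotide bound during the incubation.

Her remainder may include ATP and ADP from E. coli, which can survive urea and dialysis. A tube without protein cannot reveal them. She should incubate the same batch without ATP, alongside plain buffer, and desalt and extract both identically. For each nucleotide, baseline occupancy is (moles in untreated protein − moles in buffer)/moles of recovered monomer. She should subtract this from her original per-monomer value, report both values and their difference, and claim additional binding only beyond replicate uncertainty. Limited evidence suggests only traces persist, but her signal is small too.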